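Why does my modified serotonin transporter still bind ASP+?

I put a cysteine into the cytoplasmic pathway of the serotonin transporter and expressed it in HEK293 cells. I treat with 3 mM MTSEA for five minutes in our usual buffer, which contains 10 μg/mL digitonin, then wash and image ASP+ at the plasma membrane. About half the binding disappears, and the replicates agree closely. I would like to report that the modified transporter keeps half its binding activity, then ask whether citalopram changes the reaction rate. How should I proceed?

Best answer: Vary the digitonin before you report that. Inhibition is the fraction of transporters modified multiplied by the fractional effect of modification. You would get the same result if MTSEA reached half your transporters and inactivated those completely. Although it is called membrane permeant, even millimolar MTSEA can fail to reach a cytoplasmic cysteine, and that failure can be very reproducible.

1. Keep binding as your readout, since permeabilization destroys uptake. Image with 10 μM ASP+, exclude the cell interior, and subtract the signal left with 10 μM fluoxetine.

2. Run five-minute MTSEA curves from 1 μM to 5 mM at several digitonin doses, such as 0, 10, 15, 25 and 40 μg/mL. Wash before imaging, and normalize each curve to cells given that digitonin dose without MTSEA. This is the step that matters most. If more detergent deepens the inhibition, access was limiting.

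3. Take the lowest dose that gives maximal inhibition and preserves binding. With detergent alone, APP+ accumulation should almost vanish while a clear ASP+ signal stays at the membrane. Consider a real partial effect only if neither more detergent nor more MTSEA increases inhibition.

4. Run the parent construct lacking your cysteine at that dose. Some inhibition is tolerable if its rate is far slower, say a hundredfold.

5. Calculate k = ln(2)/(t × IC50), with t = 300 seconds and IC50 in molar units.

6. Add citalopram only during the MTSEA exposure, then wash every sample into the same assay buffer. Slower modification suggests a more closed cytoplasmic pathway.

Around 25 μg/mL is a reasonable first guess, but the evidence for that dose is narrow, so let your own titration decide. Do not assume you can swap in MTSET, which is larger and may fail even in permeabilized cells. Also, even complete loss of binding would not show that your residue contacts substrate.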